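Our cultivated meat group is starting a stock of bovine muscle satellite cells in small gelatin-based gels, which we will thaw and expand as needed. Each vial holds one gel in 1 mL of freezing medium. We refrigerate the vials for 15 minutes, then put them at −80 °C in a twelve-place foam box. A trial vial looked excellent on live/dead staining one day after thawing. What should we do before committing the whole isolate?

Record the temperature inside a vial as your box cools, then follow a pilot thaw for four days. Boxes that all promise 1 °C/min can differ about threefold in cooling time. Cells injured during freezing may still pass your stain, then fail to multiply, which would defeat the purpose of this stock.

1. Put a logging probe rated for −80 °C into a dummy vial with 1 mL of freezing medium. Fill the other eleven places as you will for banking, and seal the lid around the wire.
2. Run your full routine, including refrigeration. Take readings every one to five minutes until they level off. Do this about four times.
3. Plot each run and divide temperature drop by elapsed time over a fixed interval, because cooling slows near the end. The stretch from −10 to −40 °C should last around 30 minutes.
4. If the fall is much steeper, or the vial reaches −80 °C within an hour, add insulation or thermal mass, or use another box. Measure again afterward.
5. Write down the load, starting temperature and freezer position, and keep to them. Let the slowest run set the minimum wait before transfer to liquid nitrogen.
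6. Freeze a few gels, thaw them and return them to culture. At 24 and 96 hours, compare them with unfrozen gels from the same batch for dead fraction, spreading, cell number and a factor your unfrozen cells measurably secrete.
7. Measure the gels each time and calculate total cells as density times volume. Contraction alone can raise density by around half.

Commit the isolate when viability holds, growth resumes and the secreted factor accumulates, even if it lags behind the controls. The evidence for blaming cooling speed is narrow and may not carry over to bovine muscle cells, so let your pilot decide whether this rate suits them.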